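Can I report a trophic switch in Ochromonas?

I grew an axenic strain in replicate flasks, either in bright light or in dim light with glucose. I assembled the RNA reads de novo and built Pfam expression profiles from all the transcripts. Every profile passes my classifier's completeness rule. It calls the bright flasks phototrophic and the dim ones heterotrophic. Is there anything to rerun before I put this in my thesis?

You can go ahead. A rerun is needed when a species' transcripts have been picked out of a mixed community by matching them to a reference database. Gaps in that reference then resemble unexpressed genes, so a different database can reverse the call. Your strain is axenic and you used all its transcripts, which means no such selection took place and a second taxonomic database has nothing to test. Show the calls for each replicate and describe the result as a predicted change in trophic mode between your two growth conditions.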